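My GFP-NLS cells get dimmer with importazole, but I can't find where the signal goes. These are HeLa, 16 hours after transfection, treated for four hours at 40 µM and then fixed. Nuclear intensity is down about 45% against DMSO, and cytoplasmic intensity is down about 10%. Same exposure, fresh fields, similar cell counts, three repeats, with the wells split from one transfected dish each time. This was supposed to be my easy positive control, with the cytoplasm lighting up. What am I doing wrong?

Probably nothing. Importazole can lower the amount of a transiently expressed protein within hours, possibly by slowing production, so the cytoplasm may dim even while import is blocked. Your nuclear to cytoplasmic ratio is about 0.6 of control (0.55/0.90), which suggests the drug worked. The decline varies between proteins and labs, so check it with a whole-cell GFP blot. Also treat a cytoplasmic GFP fusion with the same promoter as a rough guide to the general loss.

You could also be missing a cytoplasmic rise, because the signal spreads thinly and is easily buried in background or lost during fixation. Subtract background using untransfected cells, and fix in 4% formaldehyde for 15 minutes, avoiding methanol.

To tell these apart, image the same live cells before and after treatment, then after fixing. If total GFP per cell falls behind DMSO, that points to lower abundance. Equal totals with dimmer nuclei mean redistribution, while a gap appearing only after fixation means extraction.

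Next time, treat 36 to 48 hours after transfection, using 40 µM for one to two hours. Score the nuclear to cytoplasmic ratio per cell, skipping the brightest. Adding 20 µg/ml cycloheximide to both arms removes differences in synthesis.

If the shift stays small, switch to NFAT-GFP, since GFP-NLS has to leak out before an import block shows. Pretreat with importazole for an hour, then add about 1 µM ionomycin for 30 minutes. The reporter should enter control nuclei and stay largely cytoplasmic with the drug.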